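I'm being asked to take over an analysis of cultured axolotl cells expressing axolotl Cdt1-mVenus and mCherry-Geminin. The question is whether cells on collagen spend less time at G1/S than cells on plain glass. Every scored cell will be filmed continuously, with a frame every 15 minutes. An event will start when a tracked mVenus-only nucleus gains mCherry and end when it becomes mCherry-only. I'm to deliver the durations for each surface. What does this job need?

These movies get their colors from two probes whose levels rise and fall with the cycle. The Cdt1 probe makes a nucleus green in G1, and the Geminin probe builds up as the cell enters S phase. For a while the two overlap, and then the green fades and leaves a red nucleus.

I remember when that overlap becomes ambiguous. In cultured axolotl cells, this pair can show both colors again from G2/M through mitosis, although not all labs see the same pattern. Someone counting a fixed coverslip could then put late-cycle cells into the G1/S total, because a single picture gives no history.

Here I will have the history of every nucleus. Each event starts from green alone and finishes at red alone. A cell approaching mitosis would reach two colors from the red side, so it cannot meet the definition. That holds whatever produces the later overlap. The ordinary G1/S reading is right, and I need no additional stain or experiment.

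My steps will be these:

1. I'll subtract background in each channel and set positivity thresholds, using the same settings for both surfaces.
2. I'll segment the nuclei and link them from frame to frame.
3. For each green-only nucleus, I'll note the first frame in which red is also above threshold.
4. I'll follow it to the first frame in which green is below threshold and red remains.
5. I'll subtract the start time from the end time, which gives the duration at the movie's 15-minute resolution. Tracks that end partway through an event will be marked as incomplete.
6. I'll summarize durations within each dish and compare the surfaces across independent cultures.

I'll report these green-to-red intervals as time spent at G1/S, just as requested.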